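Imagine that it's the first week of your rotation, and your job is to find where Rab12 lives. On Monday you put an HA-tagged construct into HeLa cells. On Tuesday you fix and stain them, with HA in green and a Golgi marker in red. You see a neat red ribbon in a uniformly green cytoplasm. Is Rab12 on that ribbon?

You can't tell yet, because free Rab12 outshines the Golgi-bound copies, whichever end you tag. Let the free protein out first, and fix afterward.

Take living cells and rinse them twice with cold acetate buffer: that's 110 millimolar potassium acetate, 20 millimolar HEPES, pH 7.2, and 2 millimolar magnesium acetate. Add digitonin, 40 micrograms per milliliter, for five minutes on ice. Rinse, give them five minutes in five-times buffer, rinse again, and fix.

Labs disagree on how well this works, so keep an untreated coverslip and see for yourself whether extraction uncovers the ribbon.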